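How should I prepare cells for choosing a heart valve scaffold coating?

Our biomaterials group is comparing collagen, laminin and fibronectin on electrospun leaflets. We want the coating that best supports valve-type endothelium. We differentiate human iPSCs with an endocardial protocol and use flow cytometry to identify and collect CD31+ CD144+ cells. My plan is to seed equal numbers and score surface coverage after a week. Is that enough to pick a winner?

You could end up choosing the coating that best grows vascular endothelium. Those cells arise in endocardial differentiations, share both your markers, and count toward coverage just as well.

Separate them before seeding. Stain unfixed cells for viability, CD144, LEPR and CLDN5, then gate down to live CD144+ singlets. Using fluorescence-minus-one controls, collect the LEPR+ CLDN5− endocardial cells for your leaflets. Put the CLDN5+ vascular cells on duplicate leaflets to learn whether their preference differs. Although NPR3 is the familiar endocardial marker, sorting for it throws away valve endothelium.

Buy antibodies that recognize extracellular regions, and prove the CLDN5 reagent on living vascular cells. One directed at the cytoplasmic tail will miss them all.

Evidence for this sort comes from only one line and protocol, so do a small run first and check by qPCR that ART4 favors your endocardial fraction and PREX2 the vascular one. Chamber cells also pass this gate, so your conclusion will apply to fetal-like, endocardial-enriched cells until you confirm it with primary valve endothelium.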